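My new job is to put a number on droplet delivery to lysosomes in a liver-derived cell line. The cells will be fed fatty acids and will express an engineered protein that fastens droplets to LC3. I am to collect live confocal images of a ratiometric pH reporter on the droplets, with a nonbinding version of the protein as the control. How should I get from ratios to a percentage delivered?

A threshold gives me the percentage acidified, and I expect that to run below the percentage delivered. In HepG2 cells, this sort of tether makes lysosomal acidity signals fall and drives triglyceride into the medium by lysosomal exocytosis. I should look for both in our line.

The key measurement is how often the reporter recognizes a droplet that I can see inside a lysosome. I'll add tagged LAMP1 and a neutral lipid stain in their own channels, pick out completely surrounded droplets in both groups, and score them against my cutoff. I won't select them by LysoTracker, which also needs acid. Afterwards I'll clamp at pH 4.5, purely to see whether the reporter on failing droplets still responds. Sister wells will give me triglyceride in cells and medium.

If many surrounded droplets fail before the clamp, I'll try enclosure as my count. If export is appreciable, I'll report it separately, since no image count includes it. If nearly all pass in both groups and export is negligible, I'll use the simple threshold as my measure of delivery.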